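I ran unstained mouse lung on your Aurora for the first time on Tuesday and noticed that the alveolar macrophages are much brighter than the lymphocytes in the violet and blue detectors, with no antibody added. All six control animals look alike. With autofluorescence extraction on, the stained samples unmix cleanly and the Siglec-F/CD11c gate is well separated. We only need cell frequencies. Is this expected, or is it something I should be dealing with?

Yes, this is expected, and there's nothing to fix. Alveolar macrophages are among the most autofluorescent cells in the mouse, particularly with violet and blue excitation, while lymphocytes have very little background. Six matching controls, clean unmixing and a well separated Siglec-F/CD11c gate mean your setup is fine for frequencies.

Keep extraction on and include unstained lung in each run, processed and fixed the same way as your samples. If you later add treated or inflamed lungs, give that group its own unstained control, since autofluorescence can change. Otherwise, carry on as you are.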